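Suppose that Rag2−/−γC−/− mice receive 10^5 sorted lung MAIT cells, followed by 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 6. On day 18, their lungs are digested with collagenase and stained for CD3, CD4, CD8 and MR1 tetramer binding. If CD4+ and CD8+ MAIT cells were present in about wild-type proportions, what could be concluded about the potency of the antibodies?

The question judges a short intervention by a population that has since had time to expand. Such an endpoint reflects everything that happened in the interval, and expression of a target need not translate into a permanent deficit. Different cell types bearing the same marker may also fare differently.

Here MAIT cells are being used as the indicator of depletion. An investigator who expected only double-negative survivors would declare the antibodies inactive, and might discard a sound cohort or escalate to doses whose effects are unknown.

The supposed result is, however, just what working antibodies give. This early course renders conventional T cells undetectable while largely preserving eventual MAIT frequency and subset composition. Whether MAIT cells resist killing, recover from it or change their coreceptors has not been established.

Potency should be judged in the CD3+ tetramer-negative gate. Include untreated recipients of the same sort, in which these cells can reach about 10% of T cells. If they are present there and absent after treatment, the cleanup has worked. Keep the two-dose schedule, obtain absolute MAIT counts, and analyse all three subsets.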